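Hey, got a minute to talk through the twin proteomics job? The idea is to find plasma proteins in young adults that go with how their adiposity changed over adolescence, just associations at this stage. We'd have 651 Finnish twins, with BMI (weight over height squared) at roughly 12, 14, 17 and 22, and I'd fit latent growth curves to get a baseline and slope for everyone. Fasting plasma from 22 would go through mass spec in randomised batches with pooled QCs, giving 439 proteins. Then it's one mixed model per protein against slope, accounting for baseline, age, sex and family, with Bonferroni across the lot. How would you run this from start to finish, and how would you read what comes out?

Let's start with what BMI responds to: fat, muscle and, during growth, some height and pubertal timing. Could those produce our hits without any contribution from fat? They would have to dominate differences in slope. But the growth everyone shares goes into the mean curve, timing differences have largely resolved by 22, and large excess gains are mostly fat. Muscle may explain a few hits, especially in men, but a list made of index artefacts is unlikely. We can check by repeating the analysis with BMI standardised for age and sex.

Next, what would we see if growth history left no trace and proteins only tracked present fatness? We'd see much the same list, because baseline plus slope nearly determines BMI at 22. That overlap is probably large. It leaves our associations valid, but adding current BMI to a model containing both terms would mostly give us collinearity. To explore history, we'd ask separately whether earlier BMI adds anything to BMI at 22.

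So we'd go ahead as planned. We'd clean the heights and weights, then fit growth curves using actual ages, allowing for sex, curvature and relatedness, and check that individual slopes are reasonably reliable. We'd randomise plasma across batches, use the pooled QCs to correct drift and drop unreliable proteins, inspect missingness and haemolysis, and log-transform. Each protein then gets slope, baseline, age, sex and batch as predictors, with a family effect that allows identical twins to be more alike. For 439 proteins, our threshold is about 0.00011, giving good power for correlations of roughly 0.2 or more.

We'd report effects per standard deviation of slope with confidence intervals, grouping correlated proteins. We'd expect inflammatory, complement and lipid transport proteins, and read them as adult correlates of adolescent BMI gain, mostly reflecting the adiposity reached, without claiming cause or prediction.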